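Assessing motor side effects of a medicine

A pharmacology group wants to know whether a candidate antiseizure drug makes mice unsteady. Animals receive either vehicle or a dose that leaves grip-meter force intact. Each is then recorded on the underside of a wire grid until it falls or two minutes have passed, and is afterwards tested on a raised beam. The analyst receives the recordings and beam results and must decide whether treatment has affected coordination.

A hanging record reflects both the strength to stay up and what the animal does while there. A well-coordinated mouse travels across the wire and sometimes lets its hindquarters swing free, probably because it has support to spare. A strong but ataxic mouse tends to keep its hindpaws engaged and move with short interruptions. Both may finish the trial. Treating every hindlimb release as a failure can therefore make a drug that impairs coordination appear to improve it.

An observer who does not know the treatments should proceed as follows.

1. Count occasions when the hindpaws detach and the forepaws maintain their hold. Interpret a higher count, provisionally, as better performance, and exclude it from all error scores.
2. Keep a distinct tally of evident misgrasps and of grip losses followed immediately by a fall.
3. Record the number and total length of immobile periods, interpreting increases as poorer performance. Many last only two or three seconds, so a long minimum discards them. Begin near 1 s and finalise the rule on coded pilot recordings.
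4. Count forelimb releases independently, leaving their interpretation open.
5. Report fall latency and the number completing the trial. Matching times near the limit do not show that the drug is harmless.

Where hanging durations differ, express counts and immobile time per minute of hanging.

Then test the direction of each score by Spearman correlation with beam performance. Do this within each treatment group, so that the drug effect cannot itself generate the association. Releases that go with more missteps or earlier falls should be reconsidered as failures.

This verification is essential because the interpretation rests on limited work in inherited ataxia and may not transfer to drugs. The scores also cannot distinguish incoordination from fatigue or reduced exploration, which matters if the compound sedates. At doses causing marked weakness, dangling may indicate impairment, and latency may be the more useful outcome.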